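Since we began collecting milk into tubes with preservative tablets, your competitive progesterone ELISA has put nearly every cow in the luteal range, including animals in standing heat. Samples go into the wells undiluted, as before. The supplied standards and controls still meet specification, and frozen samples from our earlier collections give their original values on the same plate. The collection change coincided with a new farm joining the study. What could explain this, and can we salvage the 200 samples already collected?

The preservative is the most likely cause. In a competitive ELISA, anything that reduces signal reads as high progesterone, and undiluted milk delivers the full dose. Azide inhibits peroxidase conjugates, while bronopol or dichromate may also interfere, so check the tablet's ingredients and whether tubes were underfilled. Your controls and older samples show that the kit is working.

Less likely is a collection difference at the new farm, such as fatty strippings, which contain more progesterone. That wouldn't explain high results from your original farms.

To confirm, split fresh milk from a few estrous and luteal cows, including both old and new farms, and test with and without a tablet at the usual fill volume. A rise only in preserved portions identifies the tablet.

The 200 samples may well be recoverable. Keep them frozen, and try these on the split samples first:

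- Prepare standards in low-progesterone milk with the same preservative concentration. This works if enough signal remains and tubes were filled consistently.
- Dilute 1:2 to 1:5 in preservative-free, low-progesterone milk, provided your cutoff stays measurable.
- If neither restores agreement, use solvent extraction with a recovery check, or send samples for LC-MS/MS.

Don't apply a blanket correction to the existing results. For now, collect into plain tubes, chill promptly and freeze.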